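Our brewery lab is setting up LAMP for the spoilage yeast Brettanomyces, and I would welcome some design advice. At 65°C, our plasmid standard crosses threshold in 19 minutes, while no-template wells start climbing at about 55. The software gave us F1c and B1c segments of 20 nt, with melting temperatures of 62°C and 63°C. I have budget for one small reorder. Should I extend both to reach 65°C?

Spend the order on shortening both. Matching 65°C assumes these segments behave like separate strands, but they close hairpins and probably hold better than calculated. Shorter inner primers may also form fewer false products.

Cut F1c and B1c together from their 5′ ends, leaving every other segment and primer alone. Make four pairs with stems near 17, 15-16, 14 and 12 nt, aiming for nearest-neighbor Tm values of about 57, 52, 47 and 40°C for the stems themselves. Give AT-rich stems a little more length, and check the whole FIP and BIP strictly for dimers.

Test all four, since the best length is unpredictable, using replicate standards and no-template wells for 90 minutes. Judge each pair on its worst blank: flat beats a weak endpoint signal, which beats late amplification, which beats amplification before 45 minutes. Let speed decide within the cleanest category. If nothing is clean, move to another site.

Support for these ranges is limited, and sensitivity could change, so finish with about 20 negatives and a dilution series in beer extract.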